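When a reagent alters two causes of one outcome, both changes get attributed to its known target. Microbiologists add catalase to honey to remove peroxide, and measure the antibacterial activity lost. Catalase can also weaken another ingredient, methylglyoxal, possibly by binding it, which exaggerates peroxide's importance. Testing catalase on methylglyoxal alone checks for the overlap.

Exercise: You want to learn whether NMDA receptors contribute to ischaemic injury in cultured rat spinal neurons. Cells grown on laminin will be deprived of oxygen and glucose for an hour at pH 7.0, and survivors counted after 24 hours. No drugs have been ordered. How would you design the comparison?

Solution: You will be judging one cause of death by inhibiting it, so ask which other causes might respond. The usual antagonist, AP5, is your catalase, NMDA receptors are your peroxide, and the acid-sensing channel ASIC1a is your methylglyoxal. The direction differs, however. This second process can be strengthened, so the receptors' role could be understated. For rat spinal neurons, that possibility needs testing.

Order pure D-AP5 and use 50 µM, because the L-isomer in DL-AP5 mimics glutamate in potentiating ASIC1a near pH 7.0. Testing your drug on the channel alone, as in the honey control, would miss a further problem. Blockers that pass that test can still raise extracellular glutamate during deprivation and worsen ASIC-dependent death. Sample the medium for glutamate, and run the vehicle and D-AP5 pair with and without 100 ng/mL psalmotoxin-1. If ASIC1a is masking protection, D-AP5 should improve survival once psalmotoxin-1 has inhibited the channel.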